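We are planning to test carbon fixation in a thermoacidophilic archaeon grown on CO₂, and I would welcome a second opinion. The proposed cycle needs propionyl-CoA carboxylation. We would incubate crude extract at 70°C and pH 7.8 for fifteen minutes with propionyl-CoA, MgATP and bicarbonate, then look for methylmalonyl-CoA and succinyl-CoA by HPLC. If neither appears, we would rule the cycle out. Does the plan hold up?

A clear, substrate-dependent peak would establish the activity, but an empty trace wouldn't exclude it. Extracts of the thermophilic bacterium Desulfurella acetivorans, grown on propionate and assayed at 55°C, can give little thioester while still yielding labeled free methylmalonate from [¹³C]bicarbonate. The evidence is limited, and the cause could be hydrolysis or simply weak activity. Your archaeon may behave differently, but heat generally hastens thioester hydrolysis, and your readout would miss any acid released. I would shorten the incubation and proceed as follows.

1. Most importantly, find out whether product lasts under your conditions. Make assay mix without propionyl-CoA, spike it with about 0.1 mM methylmalonyl-CoA, and hold it at 70°C with and without extract.
2. Take cold-quenched samples at 0, 1, 5 and 10 minutes for HPLC of methylmalonyl-CoA, succinyl-CoA and free CoA. The same loss in both mixes points to chemical breakdown. Where extract causes loss, establish what forms.
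3. Choose your readout. Stay with HPLC if the spike persists and product formation is linear with time and protein. If it persists but nothing forms, examine activity and sensitivity. If it goes mainly to succinyl-CoA or succinate, measure those. If it hydrolyzes or you need more sensitivity, try the qualitative assay below, whose advantage is not yet established.
4. Combine extract with 100 mM Tris-HCl (pH 7.8), 40 mM NaH¹³CO₃, 1 mM propionyl-CoA, 5 mM ATP, 5 mM MgCl₂ and 5 mm dithioerythritol at your assay temperature. Omit ATP and propionyl-CoA in separate controls.
5. Stop reactions at 0, 5 and 10 minutes, and evaporate them under nitrogen at 70°C.
6. Silylate for 30 minutes at 70°C in 50 μL anhydrous acetonitrile plus 50 μL MTBSTFA containing 1% tert-butyldimethylsilyl chloride.
7. Run GC-MS alongside standards, distinguishing methylmalonate from succinate and correcting for natural isotope abundance.

Count labeled methylmalonate as carboxylation if it builds up and needs both ATP and propionyl-CoA. Do not reject the cycle on missing thioester peaks alone.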